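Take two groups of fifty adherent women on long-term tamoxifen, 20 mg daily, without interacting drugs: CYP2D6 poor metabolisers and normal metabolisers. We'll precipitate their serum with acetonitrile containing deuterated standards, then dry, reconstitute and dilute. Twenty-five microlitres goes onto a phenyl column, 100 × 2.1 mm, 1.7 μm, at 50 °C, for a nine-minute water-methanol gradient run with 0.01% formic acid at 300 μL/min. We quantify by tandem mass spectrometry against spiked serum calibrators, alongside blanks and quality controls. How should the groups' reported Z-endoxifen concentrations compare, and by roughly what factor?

We start from the fact that Z-endoxifen is made mainly by CYP2D6 hydroxylation of N-desmethyltamoxifen. Poor metabolisers lack that activity and form only a modest amount through other enzymes. With adherent women at steady state and no interacting drugs, genotype should dominate the group difference.

We might wonder whether isomers of identical mass, E-endoxifen and especially 4′-hydroxy-N-desmethyltamoxifen, could be counted as Z-endoxifen in a nine-minute run. The 4′ isomer does not fall in poor metabolisers, so coelution would compress the ratio. However, nine minutes is roughly twelve column volumes on an efficient 1.7 μm column, and a phenyl phase with methanol is well suited to separating aromatic isomers. We can expect distinct peaks and integrate Z-endoxifen alone. Deuterated standards and serum calibrators account for recovery and matrix effects, and fifty women per group is ample despite some individual overlap.

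We therefore expect roughly 8 to 12 nM in poor metabolisers and 30 to 40 nM in normal metabolisers, making reported Z-endoxifen about three- to fourfold lower in the poor metabolisers.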